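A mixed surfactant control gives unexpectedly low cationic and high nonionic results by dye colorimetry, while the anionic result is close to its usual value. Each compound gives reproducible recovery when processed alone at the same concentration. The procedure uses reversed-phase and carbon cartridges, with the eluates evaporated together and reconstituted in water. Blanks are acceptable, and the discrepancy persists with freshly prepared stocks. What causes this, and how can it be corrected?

The most likely cause is pooling the eluates, which recombines classes that the cartridges had partly separated. C18 mainly recovers anionics and carbon mainly cationics, with nonionics on both. Once together, the anionic masks the cationic, probably by ion pairing that blocks dye binding. Cationic material can also respond to nonionic reagents such as cobalt thiocyanate or Dragendorff reagent, inflating that result. The anionic value can remain near normal if it is in molar excess or its dye competes successfully for it.

The correction is to keep the eluates separate. Pass the sample through the reversed-phase cartridge, collect the flow-through and load it onto carbon. Elute, dry and reconstitute each separately. Separation is incomplete, so run all three assays on both extracts, each with its own blank. For each class, the sample concentration is (C₁V₁ + C₂V₂)/V_sample, using the two extracts' concentrations and reconstituted volumes.

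To confirm the cause, assay each compound alone, all three pairs and the full mixture directly, without cartridges. Put every solution through all three assays. Suppression in the anionic and cationic pair demonstrates masking, while extra nonionic signal with the cationic present demonstrates interference. If the direct mixtures behave, repeat with evaporation alone and then the whole procedure. Loss on evaporation suggests a poorly soluble ion pair left on the tube, which a methanol rinse should recover. Loss only with cartridges suggests altered retention, so test a further elution with acidified methanol.

The split may differ with your cartridges and solvents, so spike a portion of each extract with cationic standard to check for remaining masking. If interference persists, redissolve the residue in methanol, which loosens the pairs, and pass it through a strong anion exchanger followed by a strong cation exchanger. Nonionics pass through both and are collected with a methanol wash. Elute the two exchangers separately with methanolic hydrochloric acid, about 1 M as a starting point, to recover the anionics and cationics. Neutralise before concentrating, particularly because alkyl sulfates hydrolyse in warm acid, and match the salt and methanol content of the standards. Prewash the resins thoroughly and run a blank, since they can shed dye-active material.

Validate with mixtures at several ratios, such as 1:1 and 10:1 anionic to cationic, and keep a mixed control in every batch. A fixed correction factor will not work because the bias varies with composition. If separation gives inadequate recovery, measure the cationics and nonionics by LC-MS.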